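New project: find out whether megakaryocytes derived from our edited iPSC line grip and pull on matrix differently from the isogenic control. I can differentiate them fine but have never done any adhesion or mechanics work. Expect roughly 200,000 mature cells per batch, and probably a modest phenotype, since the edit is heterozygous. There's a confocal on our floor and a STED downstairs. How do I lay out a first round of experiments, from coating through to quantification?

Start with a fixed spreading assay on fibrinogen, read by confocal, then add traction force microscopy to measure pulling. Use the first batch as a pilot.

1. Coat glass-bottom 96-well plates overnight at 4°C with fibrinogen (100 µg/mL) for αIIbβ3, adding fibrillar collagen I (50 µg/mL) as a second matrix if cells allow. Block with 1% heat-denatured BSA for an hour, and include BSA-only wells.
2. Enrich both lines on a 1.5%/3% BSA gradient on the same differentiation day. Check CD41, CD42b and ploidy by flow, since maturity differences can mimic your phenotype.
3. Seed 5,000 cells per well in serum-free medium using wide-bore tips. Two matrices at 30 minutes and 2 hours, in triplicate, take 60,000 cells per line. Add wells with blebbistatin (20 µM) to check myosin dependence. If spreading is poor, try thrombin (0.1 to 1 U/mL).
4. Image each well before and after two gentle, identical washes to get the fraction attached. Fix in warm 4% paraformaldehyde for 15 minutes and permeabilise in 0.1% Triton.
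5. Stain with DAPI, phalloidin and anti-CD41, plus vinculin or phospho-myosin light chain in separate wells. Tile at 20x for area, then use 63x for adhesions, keeping settings fixed.
6. Measure at least 100 CD41-positive cells per condition, blinded, in Fiji or CellProfiler. Choose one primary outcome for grip beforehand, such as fraction attached or spread area, and compare cells of similar nuclear size.
7. Plan on four to six paired differentiations, treating each as one replicate. Confirm any difference in a second clone.

For pulling, plate cells on fibrinogen-coated polyacrylamide gels of roughly 2 to 5 kPa containing fluorescent beads. Image the beads before and after removing cells with SDS, aiming for 20 to 30 cells per line per batch. Buying gels or borrowing a lab's protocol will save weeks. Bulk gel contraction is simpler but uses more cells and may miss a modest effect.

Measure traction even if spreading looks normal. In platelets, mildly reduced myosin activity can loosen the packing of actin bundles and adhesions while barely changing spread area or adhesion length. Save STED for follow-up, looking at adhesion or podosome structure and for lower phalloidin intensity per bundle width or dimmer myosin IIA clusters. These intensities are indirect and may not track force in megakaryocytes, so first check them against traction in control cells with and without 3 µM blebbistatin.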